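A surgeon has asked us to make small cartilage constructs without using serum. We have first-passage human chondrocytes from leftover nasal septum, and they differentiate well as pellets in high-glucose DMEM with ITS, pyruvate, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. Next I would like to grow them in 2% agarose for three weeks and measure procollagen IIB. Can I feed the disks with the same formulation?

Yes, carry it over unchanged. The cells at risk in this move are marrow mesenchymal stem cells expanded without serum, which may need 5% defined expansion medium during induction to stay alive in agarose. You are starting from chondrocytes, which tolerate the gel in ordinary serum-free chondrogenic medium, so that addition is unnecessary. Cast your disks, renew the medium daily for three days and then every two to four days, and measure procollagen IIB in the live cells released on day 21.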